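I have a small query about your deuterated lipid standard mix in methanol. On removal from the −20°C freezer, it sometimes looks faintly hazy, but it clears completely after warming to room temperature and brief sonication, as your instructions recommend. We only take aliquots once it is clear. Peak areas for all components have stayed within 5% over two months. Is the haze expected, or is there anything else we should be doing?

Yes, a faint haze at −20°C is expected, and you are handling the mix correctly. Some lipids, particularly long-chain saturated species and nonpolar components such as triglycerides and cholesteryl esters, become less soluble in cold methanol and redissolve on warming. A solution that clears completely, together with peak areas within 5% over two months, is good evidence that your aliquots are consistent and the mix is keeping well.

There is no need to change your procedure. For reference, or for anyone else sharing the vial, the routine is as follows:

1. Let the vial reach room temperature before opening it, which keeps condensation out and makes pipetting more accurate.
2. Sonicate briefly, mix and check against the light that it is clear, because sampling while hazy can under-deliver the least soluble components.
3. Take your aliquot with a glass syringe or pre-wetted tip, and recap promptly to limit evaporation.
4. Return the vial to −20°C, upright and protected from light.

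If you open it most days, dividing the clear solution among a few small glass vials with PTFE-lined caps will save warming the whole stock each time. With your results, that is only a convenience.

The signs that would merit attention are haze that persists after your usual treatment or a sustained drift in peak areas. For persistent haze, try a few minutes at about 30°C with the cap on, then sonicate again. If it still does not clear, or the areas drift relative to a fresh vial, send us the lot number. Otherwise, carry on using it until its stated expiry date.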